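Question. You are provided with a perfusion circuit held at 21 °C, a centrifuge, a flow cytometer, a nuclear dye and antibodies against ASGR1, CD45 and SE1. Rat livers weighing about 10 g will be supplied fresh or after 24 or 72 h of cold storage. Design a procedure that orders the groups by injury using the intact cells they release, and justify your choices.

Model answer. Counting released cells is an indirect way of measuring damage. To be scored, a cell must remain whole and must also reach the collecting vessel in time. Increasing damage may loosen more cells while making either requirement harder to meet, so a count made at the outset need not increase with severity.

For these livers, the tempting sample is the first effluent, which ought to contain everything loosened in storage. Its hepatocyte share does rise steeply between fresh and 24 h organs, but it then drops about eightfold at 72 h. This cannot be deduced from first principles, and the proposed explanations, lysis in storage and detachment only under prolonged flow, remain unconfirmed. Using that sample would place severe injury below moderate injury.

Since the worst livers release their intact hepatocytes late, the sample should accumulate throughout recirculation. Run off the first 100 ml, then circulate about 400 ml for three hours, using the same pressure limits throughout. Take the mixed perfusate before any flush. Within an hour, pellet the cells at 200 g and stain them. Treat whole nucleated ASGR1-positive cells without CD45 or SE1 as presumed hepatocytes, and order the groups by 100 × hepatocytes / all nucleated cells, stating absolute counts too.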